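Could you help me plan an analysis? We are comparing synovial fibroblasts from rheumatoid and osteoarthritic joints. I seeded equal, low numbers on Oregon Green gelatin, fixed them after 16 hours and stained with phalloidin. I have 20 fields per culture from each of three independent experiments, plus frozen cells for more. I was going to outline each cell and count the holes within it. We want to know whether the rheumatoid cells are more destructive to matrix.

Count the holes outside your outlines too, and report them separately. Proteases released on vesicles can digest gelatin far from a cell, and this can change much more than digestion underneath. Outlines alone miss it, while a combined total dilutes it.

Threshold the phalloidin channel, fill holes to make a mask, and classify spots blind as inside or outside. For each experiment, calculate:

- Percentage degrading = 100 × cells with underlying spots ÷ all cells.
- Local activity = inside spots ÷ degrading cells.
- Distant activity = outside spots ÷ (field area − mask area).

Check that final densities match, since more cells release more enzyme. Estimate false spots from a coverslip incubated without cells.

Fibroblasts also crawl and leave holes behind, so film both cultures on this same gelatin every 10 minutes for 16 hours. If the culture with more distant spots is no faster, extra travel is an unlikely explanation. Before claiming secretion, look for protease in conditioned medium and pelleted vesicles. Evidence for this approach comes from limited melanoma work, so your fibroblasts may differ.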